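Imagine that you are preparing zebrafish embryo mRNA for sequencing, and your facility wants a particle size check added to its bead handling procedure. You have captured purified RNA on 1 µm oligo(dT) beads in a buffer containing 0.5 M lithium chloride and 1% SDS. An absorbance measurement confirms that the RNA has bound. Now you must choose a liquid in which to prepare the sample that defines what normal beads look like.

Most of you would reach for deionized water, reasoning that charged beads repel best without salt. Yet beads bearing RNA can stick together there within minutes, even under strong stirring, reaching some 3 µm when dilute and 6 µm when concentrated. The salty detergent buffer keeps them near 1.1 µm.

So define normal in that buffer. Sonicate briefly, measure at once, and repeat at five-minute intervals while stirring. Our knowledge here comes from a single kind of bead, so look through the microscope before calling any sample your standard.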